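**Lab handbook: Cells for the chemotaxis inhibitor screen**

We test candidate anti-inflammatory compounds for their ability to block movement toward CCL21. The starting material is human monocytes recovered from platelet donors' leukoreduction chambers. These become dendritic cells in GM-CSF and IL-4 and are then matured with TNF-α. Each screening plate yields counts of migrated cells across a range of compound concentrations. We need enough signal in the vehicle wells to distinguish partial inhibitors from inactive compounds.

The screen depends most on removing IL-4 before maturation. Adding TNF-α to the old medium can cost half or more of the surface CCR7, weakening the response that our compounds are meant to block.

1. **Pool floating and attached immature cells, centrifuge, and discard the liquid.** Aspirating the flask first would throw away useful cells.
2. **Wash two or three times in a full tube of cytokine-free RPMI.** Take off the supernatant carefully each time. Just 1 ng/mL IL-4 can restrain CCR7, so a partial feed is no substitute.
3. **Replate in RPMI with 10% serum, GM-CSF at 1000 U/mL and TNF-α at 20 ng/mL.** Do not use the premixed differentiation medium, which would restore IL-4. Avoid IL-13 as well, because it also lowers CCR7.
4. **Collect at 48 hours.** Survival and dendritic cell identity do not require IL-4 during this interval.
5. **Stain for CD1a, DC-SIGN, CD83, CCR7 and CD25 beside an immature control.** The first two establish identity. The last two are needed because IL-4 favors CD83-positive cells that lack them.
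6. **Run the screen for five hours with 8 µm inserts.** Use RPMI with 1% human albumin, and hold CCL21 at one concentration between 500 and 1000 ng/mL so that plates are comparable.
7. **Subtract a matching chemokine-free count from every condition.** Compounds may alter general motility, and IL-4 can raise it. Percent inhibition is 100 × (1 − net migration with compound / net migration with vehicle).
8. **For the first few donors, also mature a portion with IL-4.** This procedure rests on one laboratory's serum-containing cultures, and the paired portion shows how much our own material benefits.

Do not assume the same gain with other stimuli. IL-4 scarcely affects CCR7 under LPS or CD40L, and the benefit in PGE₂ cocktails is unestablished.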